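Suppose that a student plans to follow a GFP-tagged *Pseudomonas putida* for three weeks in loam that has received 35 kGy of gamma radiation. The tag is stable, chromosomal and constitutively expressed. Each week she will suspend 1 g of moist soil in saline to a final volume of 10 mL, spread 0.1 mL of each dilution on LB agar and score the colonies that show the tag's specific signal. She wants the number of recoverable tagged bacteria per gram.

**1. What is the usual approach, and where can it fail?**

The usual approach is to multiply the colony count by the dilution and credit the result to the inoculant. It can fail when every colony on a nonselective plate is counted, because even heavily irradiated soil may hold living bacteria. Any colonies they form make the total too high.

**2. Does that affect this student's measurement?**

It does not. She scores only colonies bearing her strain's tag, so each is identified as it is counted. An untagged soil organism could grow on LB without entering her tally. Her question is how much of her strain she can recover, and the answer does not require sterile loam.

**3. What should she report if a plate of the thousandfold dilution has 80 tagged colonies?**

She divides by the volume plated, then multiplies by the dilution factor and the suspension volume per gram: (80 ÷ 0.1) × 1,000 × 10. She should report 8 × 10^6 colony-forming units of her strain per gram of moist soil and continue as planned.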